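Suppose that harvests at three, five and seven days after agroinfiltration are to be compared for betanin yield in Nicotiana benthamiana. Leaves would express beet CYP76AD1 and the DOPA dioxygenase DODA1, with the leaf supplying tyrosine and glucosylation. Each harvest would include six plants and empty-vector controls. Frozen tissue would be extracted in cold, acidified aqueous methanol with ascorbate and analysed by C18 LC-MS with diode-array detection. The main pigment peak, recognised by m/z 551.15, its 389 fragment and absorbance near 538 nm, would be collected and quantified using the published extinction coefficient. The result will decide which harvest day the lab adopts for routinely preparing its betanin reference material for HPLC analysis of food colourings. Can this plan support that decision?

Your two enzymes can supply the pigment core, since CYP76AD1 makes L-DOPA and cyclo-DOPA, DODA1 makes betalamic acid, and condensation is spontaneous. Cold extraction with ascorbate limits degradation, empty-vector controls reveal leaf background, and six plants per harvest should show a practically large difference in yield.

The step you have left to the leaf is glucosylation. Betanin is specifically betanidin 5-O-glucoside, and nothing in your construct directs the sugar to that position. Host enzymes may well make it, but glucosylation at the neighbouring hydroxyl would give the 6-O-glucoside, gomphrenin I. That also has m/z 551.15, loses glucose to give 389, and absorbs close to 538 nm. Isobetanin, the C15 epimer, meets the same criteria. C18 can separate these compounds, but without a known comparator it does not tell you which one your main peak is, and the empty-vector leaves cannot tell you either.

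For comparing total red pigment, this would hardly matter. Here, though, the collected peak will become the reference by which you identify betanin in other samples. The extinction coefficient would give a plausible yield for any of these isomers, so you could select the best day for the wrong compound without noticing.

The ambiguity is cheap to resolve, because red beet contains predominantly betanin, with some isobetanin as a useful marker of separation. A retention match to beet betanin, added to your spectra, would supply the missing evidence.

The plan can therefore support your decision with one addition. Run red beet extract alongside your leaf pigment and co-inject the two, using a gradient that resolves betanin from its later-eluting isomers. Then choose the harvest day by the yield of the peak that coelutes with beet betanin, whether or not it is the largest.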